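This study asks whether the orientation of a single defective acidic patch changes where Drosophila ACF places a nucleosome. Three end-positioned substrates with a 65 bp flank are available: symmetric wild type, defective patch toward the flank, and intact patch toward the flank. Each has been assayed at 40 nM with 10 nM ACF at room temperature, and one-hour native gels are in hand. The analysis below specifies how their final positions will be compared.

**Rationale.** With its intact patch toward the flank, the octamer should cross the center and approach the opposite end. At this enzyme ratio, leaving the center can require overnight to days, so a one-hour comparison could falsely equate it with wild type. No rise and fall is predicted for the other substrates.

**Additional data.** New courses will retain the early points and add 4, 17, 48 and 90 hours. Matched reactions with 100 nM ACF, sampled from 15 seconds onward, will indicate each destination sooner. Equally long no-ATP incubations will measure spontaneous sliding and disassembly.

**Measurements.** We will plot centered, end-positioned and free DNA lane fractions against log time. Cross-linking will establish octamer location, including any travel beyond the DNA end.

**Decision rule.** Substrates enter the endpoint comparison only when their 17-, 48- and 90-hour distributions agree and resemble those with excess ACF. Apparent arrests will be checked by separate ATP and enzyme additions. Evidence on timing is qualitative, and even 90 hours may not suffice, in which case we will state only the direction of travel.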